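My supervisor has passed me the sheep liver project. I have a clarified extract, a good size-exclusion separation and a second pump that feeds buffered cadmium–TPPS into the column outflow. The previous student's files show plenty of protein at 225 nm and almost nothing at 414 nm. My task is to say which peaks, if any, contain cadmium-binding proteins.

I cannot treat those traces as negatives. Liver proteins could strip the cadmium, then bind the freed TPPS and shift it from 414 nm toward 432 nm, where the complex absorbs. I will rerun with 0.1% SDS in the post-column reagent to suppress that binding, leaving the separation detergent-free. Because mixing dilutes the SDS, I will check that cadmium-free dye still peaks at 414 nm at my flow ratio and highest protein load, adjusting the detergent if necessary. Folding in SDS is unproven, so important calls will need independent confirmation.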